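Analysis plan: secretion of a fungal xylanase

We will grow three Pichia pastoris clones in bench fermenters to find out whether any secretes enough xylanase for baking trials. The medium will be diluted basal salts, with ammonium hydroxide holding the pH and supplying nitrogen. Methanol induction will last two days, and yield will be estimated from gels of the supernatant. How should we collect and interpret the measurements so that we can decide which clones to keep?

Each clone will be judged on a time course, because a harvest gel shows only what survived. When Pichia KM71H secretes the malaria antigen AMA1 with ammonia as its only nitrogen supply, proteolysis can begin abruptly and remove all the product. For xylanase this is a risk to check before discarding a clone.

1. Run a pilot in the planned medium. Take supernatant before induction and every three to four hours until harvest.

2. Measure ammonium in each sample, and run equal volumes on a reducing gel.

3. Read the lanes in time order. A band that builds and then disappears indicates degradation, so that clone will not be scored as a poor expresser.

4. Compare any loss with the ammonium curve. Depletion beforehand supports nitrogen shortage, whereas loss with plenty remaining points elsewhere.

5. If product disappears, run three cultures of that clone side by side. Leave one unchanged, start one with 5 g/L ammonium chloride, and start one with 5.5 g/L sodium chloride. Ammonium chloride is the first thing to try because it is a likely, though unproven, reason that AMA1 survives in a process containing it. The equimolar sodium chloride supplies salt without nitrogen. Sample all three as before.

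6. Examine the unchanged culture first, since the comparison counts only if it loses product again. Protection by ammonium chloride alone then implicates ammonium. Protection by both salts suggests a salt effect, and protection by neither suggests another cause.

7. Score full-length enzyme separately from fragments, since protein that lasts until harvest may still be clipped.

If repeated unsupplemented runs accumulate intact xylanase to the end, we will keep ammonia alone and rank clones by harvest yield. If product vanishes and ammonium chloride preserves more intact enzyme, we will add it for all three clones and rank them under those conditions.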